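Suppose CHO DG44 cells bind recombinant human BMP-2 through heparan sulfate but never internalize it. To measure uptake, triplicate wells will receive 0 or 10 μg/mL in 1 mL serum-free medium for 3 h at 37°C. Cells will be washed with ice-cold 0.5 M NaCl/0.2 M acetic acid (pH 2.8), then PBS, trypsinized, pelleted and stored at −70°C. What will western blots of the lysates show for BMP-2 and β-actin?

A lysate blot cannot tell me where a protein was, so I need to ask what separates the treated and untreated cells apart from uptake. The treated cells carry a surface coat of BMP-2, and any that survives harvesting would look internalized. The zero-dose wells cannot cancel that error, because they never had a coat.

How much would survive? Each well receives 10 μg, but most leaves with the medium. BMP-2 holds heparan sulfate largely through electrostatic contacts at its basic N-terminus, which 0.5 M salt greatly weakens. It can also aggregate or stick to plastic at neutral pH, but it is much more soluble in dilute acetic acid, so this wash suits that material too. Trypsin then provides a separate route of removal. Even if the compact cystine-knot core resists digestion, the exposed basic segment and the proteoglycan core proteins are susceptible, and the released material stays in the supernatant when the cells are pelleted.

As a rough illustration, if 100 ng were bound and each of the two treatments removed 90–99%, about 0.01–1 ng would remain, with only a fraction loaded per lane. That is around or below the detection limit of an ordinary western. A substantial band would require both treatments to work poorly, and I see no good reason to expect that.

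I also wonder whether the acid could damage the cells and lose actin. A brief, cold wash generally leaves them intact, trypsin cannot reach their cytoplasm, and both groups receive the same handling, so any small loss should be shared.

I therefore expect no convincing BMP-2 band at either 0 or 10 μg/mL, at most a faint trace in treated lanes on long exposure. β-actin should appear at about 42 kDa with similar intensity throughout. A lane of recombinant BMP-2 would confirm that the antibody worked.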